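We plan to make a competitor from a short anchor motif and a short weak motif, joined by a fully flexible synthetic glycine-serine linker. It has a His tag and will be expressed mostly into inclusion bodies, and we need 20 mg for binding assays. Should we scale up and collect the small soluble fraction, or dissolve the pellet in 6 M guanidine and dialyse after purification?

Carbamylation is the usual worry with denaturants, but it comes from urea, and you would be using guanidine.

Unfolding a molecule that must make two contacts can also cost it the shape that coordinates them. In natural fragments, local structure probably positions the motifs and may not recover, leaving the weak motif's pocket poorly occupied despite good anchor binding. Those fragments call for native purification and a pocket assay.

That damage requires a positioning structure, however, and your motifs are joined by a freely moving tether. They have no such arrangement to lose. Take the more plentiful source: dissolve the pellet in 6 M guanidine, purify on nickel, dialyse into assay buffer and run your binding assays as usual.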